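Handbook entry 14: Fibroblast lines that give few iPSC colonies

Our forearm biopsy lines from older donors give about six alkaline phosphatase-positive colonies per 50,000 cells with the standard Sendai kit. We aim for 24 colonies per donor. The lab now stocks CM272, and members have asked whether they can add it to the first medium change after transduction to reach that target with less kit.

Our kit depends on continued RNA replication, and CM272 turns on antiviral interferon genes in fibroblasts. Together they can leave an entire plate without colonies.

1. Leave CM272 out of Sendai derivations. It helps the factors bind chromatin but cannot replace them if the vector is lost.
2. Divide the target by the drug-free yield. Here, 24 divided by six means four wells of 50,000 cells, plus a spare. Count treated wells as zero, since they may all fail together.
3. To use CM272, change vectors. Treat after episomal transfection, or for the 48 hours immediately before doxycycline with inducible lentivirus. Lentiviral yield roughly triples, but the vector integrates.
4. On those routes, start at 200 nM for 48 hours. Confirm lower H3K9me2 relative to total H3 with growth preserved, because slightly higher doses slow proliferation.
5. Do not rely on washout before Sendai. That schedule is untested, and two days of exposure already induces antiviral genes.
6. Explore the combination only with spare cells, using three wells per arm. Evidence is slim and interferon's role is unconfirmed, so measure OAS1, MX1, MX2, vector RNA and viability in week one.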